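Is it always safe to save samples for one big run? The proteins SpyCatcher and SpyTag link permanently, and a gel shows how much has linked. Yet leftover partners seem able to join even after boiling in detergent, perhaps through refolding. Samples saved longest can then look best coupled.

Waiting can also subtract. When unfixed, previously frozen brain is soaked warm in Golgi-Cox stain to outline its nerve cells, the tissue digests itself and far fewer cells show up. Both results partly record what happened after sampling, because the ingredients of a reaction were left together.

Exercise.

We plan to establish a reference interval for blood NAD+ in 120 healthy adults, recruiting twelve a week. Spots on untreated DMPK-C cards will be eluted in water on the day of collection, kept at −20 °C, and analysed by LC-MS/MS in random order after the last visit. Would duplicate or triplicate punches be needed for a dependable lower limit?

Solution. Neither is enough. The first recruits' eluates correspond to the oldest gel samples, and they probably retain active enzymes, as the brain does. Which way they move has to be known: although NAD+ is lost on cards, it can multiply about 1.5- to 2.7-fold in water eluates over ten weeks at −20 °C. Replicates share that error, and random run order leaves it intact. The interval would probably be too high and too wide, so healthy people tested fresh could be called deficient. Conversely, a patient's stored eluate could pass as normal.

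Chilling, which helps the brain stain, is insufficient here. Bring every eluate to 67% acetonitrile by adding two volumes before it enters the freezer, or collect on guanidinium-coated cards. Confirm with several donors that ten-week values lie within 85–115% of immediate ones, with the upper limit enforced as strictly as the lower. Then choose the number of punches from the scatter among those stabilised extracts.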